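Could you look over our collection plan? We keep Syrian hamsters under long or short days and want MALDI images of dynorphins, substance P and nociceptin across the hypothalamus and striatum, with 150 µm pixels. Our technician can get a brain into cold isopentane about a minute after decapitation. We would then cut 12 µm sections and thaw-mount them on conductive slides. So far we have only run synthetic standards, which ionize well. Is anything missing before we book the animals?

Add heat stabilization before the isopentane. Even your technician's minute leaves time for cleavage, and frozen peptidases probably restart on the slide. Heating disables them permanently. Expect severalfold more signal for many intact peptides, while nociceptin may be undetectable without it.

Bring a conductive stabilizer to 95 °C beforehand. Load each brain whole and unfrozen, evacuate the holder, and start the structure-preserving program for fresh tissue within one minute of decapitation. Use the same delay for both photoperiods. Let the cycle finish so that the core is heated, then freeze and store at −80 °C.

Slight flattening, drying and small voids should be tolerable with your pixels, but inspect the morphology before attempting much finer images.

This advice rests on limited rat evidence, so first compare a few heated and snap-frozen hamster brains. In each region, divide the substance P(1–9) intensity by that of intact substance P. Heating should raise the parent and lower the fragment. If both rise equally, you have only gained sensitivity. Root-mean-square normalization will do for the final images.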